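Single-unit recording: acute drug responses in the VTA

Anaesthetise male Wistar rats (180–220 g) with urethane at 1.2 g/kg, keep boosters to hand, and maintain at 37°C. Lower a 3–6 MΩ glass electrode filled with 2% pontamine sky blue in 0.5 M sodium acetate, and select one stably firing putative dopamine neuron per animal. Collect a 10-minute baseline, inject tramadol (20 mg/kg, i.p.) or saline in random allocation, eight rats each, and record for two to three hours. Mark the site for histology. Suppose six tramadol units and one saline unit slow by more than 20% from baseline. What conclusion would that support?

An extracellular electrode follows the spikes of one cell, so each neuron can be compared with its own baseline. Taking one unit per rat also makes the sixteen observations independent. Over two to three hours, firing can drift with anaesthetic depth, and a booster could itself slow a cell. However, urethane gives fairly steady anaesthesia for many hours, so boosters should seldom be needed, and the randomly allocated saline rats share the same anaesthetic, injection and recording time. To explain the result, drift would have to fall mainly on the tramadol group by chance. With only one of eight saline units slowing, it is an unlikely explanation.

The result would support the conclusion that systemic tramadol at 20 mg/kg slows most putative VTA dopamine neurons in urethane-anaesthetised male rats. Six of eight against one of eight gives a two-sided Fisher's exact p of about 0.04. That is moderate evidence for an effect, although groups of eight give only a rough estimate of the proportion of cells that respond. Because the drug reaches the whole animal, the conclusion covers its net effect on firing, whether exerted within the VTA or through its inputs.

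Report the responder counts together with each unit's firing rate as a percentage of baseline over time, giving the onset, depth and duration of the slowing, and show the dye-marked recording sites.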